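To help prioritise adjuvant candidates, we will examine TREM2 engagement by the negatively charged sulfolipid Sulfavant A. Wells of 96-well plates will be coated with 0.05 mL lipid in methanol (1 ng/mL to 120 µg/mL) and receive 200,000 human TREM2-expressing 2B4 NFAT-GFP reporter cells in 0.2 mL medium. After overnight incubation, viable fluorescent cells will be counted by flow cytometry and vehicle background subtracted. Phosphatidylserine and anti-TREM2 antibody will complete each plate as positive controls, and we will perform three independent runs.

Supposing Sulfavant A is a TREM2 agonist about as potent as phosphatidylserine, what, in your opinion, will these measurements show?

Your reporter turns green when clustered TREM2 signals through DAP12 to calcium and NFAT, and a lipid film left after the methanol evaporates is a suitable way to cluster it. Your range deposits about 0.05 ng to 6 µg per well, which should run from inactive amounts to those at which a phosphatidylserine-like ligand works.

One concern is that a charged lipid coating could activate NFAT without TREM2, for example by disturbing membranes and admitting calcium. Vehicle subtraction would not remove that signal. However, GFP accumulation requires sustained signalling in cells that remain viable, and this T-cell hybridoma is not readily switched on by lipid contact alone. Mimicking the phosphatidylserine curve would require such an effect in a sizeable share of live cells, which is unlikely. Matched reporter cells lacking TREM2 would document specificity when you rank unknown candidates, but this does not alter the prediction for a true agonist.

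Sulfavant A is also amphiphilic, so some could leave the plastic when medium is added. Even complete release would give only 30 µg/mL at the top dose, and its two long acyl chains favour films and aggregates over detergent-like free molecules. Some difference in retention could shift its curve relative to phosphatidylserine, but wholesale loss of the coating or widespread killing is unlikely.

You should therefore see a dose-dependent rise in the percentage of viable GFP-positive cells, broadly resembling the phosphatidylserine curve. As a rough estimate, the ng/mL coatings will sit near vehicle background, with clear activation emerging in the µg/mL range, possibly without a full plateau. The antibody, if immobilised, should give a strong response that may exceed both lipids. That result would support taking Sulfavant A forward, with potency expressed as amount coated relative to phosphatidylserine, since the assay does not measure binding affinity.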